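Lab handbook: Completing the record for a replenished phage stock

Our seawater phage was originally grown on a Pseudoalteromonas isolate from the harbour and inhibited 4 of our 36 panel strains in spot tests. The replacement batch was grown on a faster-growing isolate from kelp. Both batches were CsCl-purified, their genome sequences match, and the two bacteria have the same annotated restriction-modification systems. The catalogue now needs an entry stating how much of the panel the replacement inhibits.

Copying "4 of 36" could badly understate this batch's range.

1. Leave the entry open. Changing the propagation host can shift coverage severalfold, even from roughly 10% to 70%, despite identical genomes, CsCl purification and matching restriction-modification genes.
2. Spot both batches side by side at equal titre in triplicate, scoring clear, turbid and absent zones. Evidence is too thin to supply a standard multiplier.
3. Plate dilutions on newly inhibited strains, because spots can clear without replication.
4. Catalogue each batch under both phage and host, since the range belongs to that pairing.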